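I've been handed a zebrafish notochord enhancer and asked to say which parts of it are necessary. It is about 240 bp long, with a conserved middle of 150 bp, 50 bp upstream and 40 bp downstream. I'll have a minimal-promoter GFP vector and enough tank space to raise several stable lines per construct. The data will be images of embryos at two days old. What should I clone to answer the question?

The standard move would be to cut down to the middle and declare the ends unnecessary if the notochord still glows. But that only shows what the middle can do in a new setting, with a different junction and perhaps different promoter spacing. It doesn't tell me what the whole enhancer depends on.

In the worm twk-16 enhancer, a trimmed core retains weak, poorly restricted activity, whereas equal-length replacement of the flanks eliminates expression. I can't assume that fish behave likewise, so I'll check.

Provided the 240 bp piece is my shortest specific fragment, it will be the reference. Alongside it I'll clone the 150 bp middle and three 240 bp versions, with new sequence in the first 50 bp, the last 40 bp or both. I'll keep the vector constant and choose three or more lines apiece using only the transgenesis marker. Notochord and ectopic labeling get separate columns, and a difference must exceed the scatter between lines.

If the middle works but a replacement fails, I'll continue mapping in the 240 bp element.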